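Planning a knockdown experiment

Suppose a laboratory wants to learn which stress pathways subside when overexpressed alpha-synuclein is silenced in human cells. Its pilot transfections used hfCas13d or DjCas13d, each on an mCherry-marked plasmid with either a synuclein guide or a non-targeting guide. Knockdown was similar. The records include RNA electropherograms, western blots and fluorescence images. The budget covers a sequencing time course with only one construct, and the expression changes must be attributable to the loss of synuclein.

Build the time course on the enzyme that best preserves the untargeted mCherry. For each enzyme, divide background-subtracted fluorescence with the synuclein guide by that with its own non-targeting guide, and prefer the ratio nearest one across replicates. Otherwise, collateral RNA cleavage may masquerade as synuclein biology.

Do not exclude either enzyme for ribosomal RNA fragments. DjCas13d can disturb hundreds of genes while sparing rRNA, whereas the usually cleaner hfCas13d sometimes fragments it. Loss of Cas13 protein is also unreliable. Because the supporting evidence is narrow, confirm this consequential choice with triplicate RNA-seq first.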